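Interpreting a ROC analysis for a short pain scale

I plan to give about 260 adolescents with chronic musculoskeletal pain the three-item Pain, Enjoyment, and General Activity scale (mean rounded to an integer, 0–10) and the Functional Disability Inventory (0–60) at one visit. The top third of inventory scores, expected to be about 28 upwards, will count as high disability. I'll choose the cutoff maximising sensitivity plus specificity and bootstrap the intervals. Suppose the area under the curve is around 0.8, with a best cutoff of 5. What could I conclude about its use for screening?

Your curve measures how well a brief report of pain and interference ranks adolescents by their reported disability. If the scale carried no such information, the area would be near 0.5. With about 87 high-disability participants, an area of 0.8 would have a rough 95% interval of 0.74–0.86.

Defining high disability by your own top third could matter if it produced a clinically odd group. However, 28 is close to the conventional severe threshold of 30 on the inventory. Moving between them would reclassify only a small, borderline group, so it is unlikely to change the area much or shift the cutoff by more than a point. You can easily report both.

Two self-reports at one visit may also share mood and response style. That could add some agreement, but both are meant to capture experienced interference, and your purpose is to flag who would score highly on the longer measure. The overlap is therefore largely legitimate.

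You could conclude that the scale discriminates reasonably well and is a useful brief screen for concurrent high self-reported disability in similar adolescents, with 5 or more prompting fuller assessment. If sensitivity and specificity were both around 0.75, then at your one-third prevalence about 60% of positives would have high disability and about 86% of negatives would not. Those predictive values will change with the setting. Repeat the cutoff selection within each bootstrap sample to allow for slight optimism, and present 5 as a supported cutoff awaiting confirmation in another sample.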